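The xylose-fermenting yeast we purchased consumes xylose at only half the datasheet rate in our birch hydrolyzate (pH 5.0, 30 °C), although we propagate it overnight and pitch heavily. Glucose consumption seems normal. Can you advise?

The most likely cause is acetic acid, which is abundant in birch hydrolyzate and slows xylose use much more than glucose use. At pH 5.0, over a third is in the undissociated form that enters cells. Datasheet rates often come from clean medium, so your yeast may be fine. Try pH 5.5 to 6.0 and hold it there, watching for bacterial contamination.

Propagation comes next. Cells grown overnight on glucose can be poorly prepared for xylose, and a heavy pitch leaves little growth in which to adjust. Propagate with good aeration on xylose plus 25 to 50% hydrolyzate, and harvest before the sugar runs out.

To separate these, test your usual and adapted starters in hydrolyzate at pH 5.0 and 5.8, alongside clean medium with matching sugars. Compare xylose rates per gram of cells after glucose is gone. Improvement at higher pH points to acetate, while improvement with the adapted starter points to propagation.

If only the clean medium is fast, try 2 to 5 g/L yeast extract for missing nutrients, then dilution or activated charcoal for phenolics. If that control is slow too, check aeration, especially with Scheffersomyces, which needs a little oxygen for xylose. Failing that, repeat the supplier's exact test conditions and request a replacement lot if it still falls short.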